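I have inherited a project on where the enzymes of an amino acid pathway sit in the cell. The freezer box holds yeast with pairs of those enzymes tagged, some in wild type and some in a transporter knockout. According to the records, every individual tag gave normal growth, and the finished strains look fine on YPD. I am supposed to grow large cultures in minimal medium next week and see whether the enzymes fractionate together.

What do I actually know about the finished strains? Only that they grow when fed the amino acid.

I could argue that the tags miss the known interfaces, but that argument would also pass Arg2 with Arg5,6. Cleavage should leave the kinase that binds Arg2 untagged, and still those two C-terminal tags, each harmless alone, can make yeast need arginine. Nor can wild type vouch for my knockout, since losing SAM5 changes which pair fails. This rests on plates in one background, so my pairs may be fine. I have to look.

I'll line up untagged, singles and doubles in both genotypes, wash them, and spot tenfold steps from OD 0.5 onto YPD, minimal, and minimal plus the product. I'm watching for a double that alone fails on minimal and recovers with the product. I'd confirm that with independent isolates.

Then I'll run small minimal cultures and compute log2(final OD / starting OD). One or two doublings could be reserves, so I'll redilute and see whether growth continues.

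If a pair fails, I'll fractionate its singles separately. Supplementing would only give me a large pellet with a faulty pathway.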